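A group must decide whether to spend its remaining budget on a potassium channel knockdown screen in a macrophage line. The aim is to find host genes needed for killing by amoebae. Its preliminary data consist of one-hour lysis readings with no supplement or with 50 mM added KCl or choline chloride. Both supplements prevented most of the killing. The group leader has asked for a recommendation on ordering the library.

**1. What is the usual reading, and why does it fail?**

Equal protection would usually be called nonspecific, and the screen cancelled. Yet choline and sodium salts can inhibit amoebic killing themselves. At 50 mM, a weaker and a stronger inhibitor may both approach full effect, so a real potassium preference can be missed.

**2. What should be measured before deciding?**

Obtain complete curves for KCl, choline chloride and NaCl, doubling from about 1.5 to 50 mM added. Run potassium sulfate at half the molarity too. Subtract spontaneous release for each condition, remove toxic doses, and normalize to killing without supplement. Fit sigmoid curves with a free lower plateau against added cation, then divide each control's half-inhibitory concentration by KCl's.

**3. Which outcome would justify the purchase?**

Both ratios should be convincingly greater than one, and the potassium salts should be similarly potent. Estimates in macrophages are still imprecise, so repeat the curves if intervals are wide. Because salts might act on the amoebae, also check for protection after pretreating macrophages with a channel blocker and washing it away.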